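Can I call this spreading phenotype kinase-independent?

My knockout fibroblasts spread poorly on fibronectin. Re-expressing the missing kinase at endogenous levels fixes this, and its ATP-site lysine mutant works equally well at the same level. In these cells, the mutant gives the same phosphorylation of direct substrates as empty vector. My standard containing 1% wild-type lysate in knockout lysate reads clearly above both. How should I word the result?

Yes, write that the rescue supports a kinase-independent role in spreading.

That inference goes wrong when a mutant is partly active. LKB1 K78I, for example, reportedly keeps about a tenth of its activity and can restore transcription and anti-PD-1 sensitivity without curbing tumor growth, so LKB1 work needs an inactive control such as D194A.

Your assay sees 1% of normal signal, and your mutant still sits at background in the relevant cells. You already have your inactive allele. Show the standard beside the spreading data and go ahead.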